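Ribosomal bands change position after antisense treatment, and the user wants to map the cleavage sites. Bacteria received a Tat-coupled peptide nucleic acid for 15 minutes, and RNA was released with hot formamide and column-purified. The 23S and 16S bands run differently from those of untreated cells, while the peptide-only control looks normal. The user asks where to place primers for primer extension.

**Likely cause:** There may be no cleavage to map. Hot formamide extraction after Tat-PNA exposure can alter apparent rRNA size, and the change survives column purification. Unconjugated Tat and other carriers' conjugates can give normal bands, so they cannot exclude this artifact.

**Before ordering primers:**

1. Set up untreated, targeting conjugate, scrambled conjugate and peptide-only cultures, and split each in two.
2. Extract one portion as before.
3. Hold the other in RNAprotect Bacteria for 10 minutes, then spin at 21,000 × g for 20 minutes at 4°C.
4. Digest that pellet with 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature. Add 3.5 volumes of RLT, then 1.5 times the resulting volume of absolute ethanol.
5. Use miRNeasy columns for both portions, and compare equal loads on a 6% polyacrylamide gel containing 7 M urea.

**Decision:** Cancel the mapping if the scrambled conjugate also moves the bands and lysozyme restores their position. The mechanism is untested, and behavior outside dilute Salmonella cultures is uncertain, so repeat this check for every conjugate you use.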